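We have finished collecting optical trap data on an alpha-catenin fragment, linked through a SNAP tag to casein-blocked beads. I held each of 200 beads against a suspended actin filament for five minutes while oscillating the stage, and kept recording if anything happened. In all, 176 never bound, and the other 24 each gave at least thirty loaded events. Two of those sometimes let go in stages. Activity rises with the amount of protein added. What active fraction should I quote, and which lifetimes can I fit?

Quote 24 out of 200, or 12%, and fit lifetimes from the 22 beads that always released in one step.

Counting every binder goes wrong when some beads catch the filament once and then fall silent, probably because force removes protein that was only stuck to the blocker. Such beads exaggerate activity and may contribute lifetimes shortened by anchor failure. Every one of your binders withstood thirty or more pulls, so none belongs to that class. Demanding repeat events would leave your count exactly as it is.

Proceed with the standard estimate. For f = 0.12, the average occupancy is λ = −ln(1 − f) ≈ 0.128, and 1 − λexp(−λ)/f predicts that about 6% of active beads hold several molecules. That means one or two of your 24, which is consistent with the two showing staged release. Those two remain in the active count.

Compare lifetimes between the remaining beads at similar forces, and pool them if they agree. This supports single binding units, although it leaves their oligomeric state open.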